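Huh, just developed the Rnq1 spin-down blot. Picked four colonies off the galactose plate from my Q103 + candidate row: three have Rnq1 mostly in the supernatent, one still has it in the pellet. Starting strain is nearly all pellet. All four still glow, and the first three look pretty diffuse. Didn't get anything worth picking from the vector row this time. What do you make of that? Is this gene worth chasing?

Yes, provisionally. Rnq1 moving to the supernatant, with diffuse Q103, suggests those three colonies have largely lost the [PIN+] seeds that Q103 needs to aggregate and kill. That may be how your gene suppresses. If both genes switch on together, Q103 aggregates before most cells are protected, so even a real suppressor can give only scattered colonies. But galactose also selects spontaneous [pin-] cells, so one blank vector row needs repeating. The fourth colony could be protection despite the prion, reduced expression or a shortened repeat.

I'd give it one more round:

1. Spot six fresh transformants each of candidate and empty vector with Q103, both directly and after overnight preculture in selective 2% galactose, which gives a suppressor time to act. Look for colonies recurring only with the candidate in direct spots, and even growth beyond vector after preculture.
2. Express the candidate and empty vector in the [PIN+] strain without Q103, and compare Rnq1 by spin-down after one and seven days. A larger soluble fraction with the candidate means it erodes seeds. Passage on 3 to 5 mM guanidine hydrochloride gives you a positive control.
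3. Blot the glucose culture you originally spotted, if you kept it, since that transformant may already have been partly [pin-].

Chase the gene if fresh transformants are reproducibly rescued with Q103 at full size and level. If Rnq1 still pellets, it may protect cells that keep the prion. If it cures, it suppresses through the prion, particularly plausible for a chaperone or Q/N-rich protein. If it behaves like vector throughout, drop it. Freeze all four colonies meanwhile.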